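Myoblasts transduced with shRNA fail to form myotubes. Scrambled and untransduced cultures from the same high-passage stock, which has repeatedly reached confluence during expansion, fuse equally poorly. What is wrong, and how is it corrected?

The stock has most likely lost its capacity to differentiate. Untransduced cells fail too, so the shRNA and virus are not the explanation. Repeated confluence makes the most fusion-competent myoblasts leave the cell cycle, and continued passaging enriches for those that fuse poorly. This rarely reverses, so replace the stock and remake the lines.

- Thaw the earliest passage available, or obtain fresh cells, and test for mycoplasma.
- Split at 50 to 60% confluence, usually every two days, and freeze plenty of vials early.
- Confirm fusion before transducing. For C2C12, switch at about 90% confluence to DMEM with 2% horse serum, feed every day or two, and expect myotubes in three to five days.
- Transduce the validated cells with shRNA and scrambled virus in parallel. Keep them sparse during selection, when dense patches are easily overlooked, and use them within about five passages.

The quickest check is to differentiate the old and fresh stocks side by side in the same medium. Stain for myosin heavy chain and score the percentage of nuclei in positive cells with at least three nuclei. If only the fresh cells fuse, you have confirmed the cause.

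If both fail, suspect the differentiation conditions. Try another horse serum lot, add insulin at about 10 µg/mL, and coat with gelatin or laminin, since myotubes that peel off can look like failed fusion. With primary cultures, also stain for desmin, because fibroblasts may have taken over.

If the stock is irreplaceable, you can enrich primary myoblasts by preplating or, for human cells, CD56 sorting. An established line can be subcloned and screened for fusion, with all new lines then made from the same clone.

Your current cultures cannot tell you whether the knockdown itself affects fusion. If the new controls fuse and the knockdown still does not, confirm with a second hairpin, and use siRNA or inducible shRNA after fusion to obtain depleted myotubes.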